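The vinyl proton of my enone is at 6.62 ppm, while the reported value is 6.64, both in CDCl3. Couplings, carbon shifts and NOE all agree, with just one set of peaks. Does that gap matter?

No, a gap of 0.02 ppm is normal variation between samples. Concentration, temperature, traces of water or acid in the CDCl3, and referencing can all move a signal that much.

Matching couplings, carbon shifts and NOE are much stronger evidence of identity and geometry, and the other alkene isomer would usually differ at that proton by several tenths of a ppm. Report your measured 6.62 ppm, with residual chloroform referenced to 7.26, and carry on with the material.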